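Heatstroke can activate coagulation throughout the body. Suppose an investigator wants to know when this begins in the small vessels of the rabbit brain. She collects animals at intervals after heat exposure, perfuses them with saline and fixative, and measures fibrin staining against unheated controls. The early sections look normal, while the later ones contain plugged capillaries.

These sections date clots that withstand flushing. Earlier coagula may be mobile and short-lived, so perfusion can remove them and make onset appear late. Perfusing the controls identically cannot reveal that loss.

To time onset, watch cortical vessels in living, anaesthetised animals, using fluorescent fibrinogen and no heparin. Begin at the earliest intervals, include unheated controls, and count moving aggregates separately from fixed plugs. Because washout is a likely but untested explanation, perfuse and stain those same brains afterwards. Coagula seen only during life mark a stage the sections miss.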